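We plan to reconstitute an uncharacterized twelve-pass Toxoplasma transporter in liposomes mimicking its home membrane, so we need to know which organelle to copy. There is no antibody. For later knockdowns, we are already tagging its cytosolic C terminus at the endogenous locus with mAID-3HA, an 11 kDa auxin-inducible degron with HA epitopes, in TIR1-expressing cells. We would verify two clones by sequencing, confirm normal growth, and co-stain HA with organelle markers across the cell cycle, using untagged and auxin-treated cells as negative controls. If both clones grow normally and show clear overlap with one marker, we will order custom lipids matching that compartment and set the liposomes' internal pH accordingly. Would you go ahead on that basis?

The lipid order depends on the tagged protein going where the native one goes, so it helps to follow it from synthesis. It will most likely enter the ER membrane, fold, and be sorted by machinery that reads its cytosolic surfaces. In your line, one of those surfaces carries an extra 11 kDa and has lost its free end. Some sorting signals work only at the extreme C terminus, and others can be obstructed by a neighbouring domain. The fusion could therefore escape its home or stall on the way, and still overlap crisply with one marker.

Would your checks notice? Untagged and auxin-treated cells dispose of antibody background, while sampling across the cell cycle guards against mistaking a transit stop for the destination. Two sequenced clones make an editing accident unlikely. However, both carry the same fusion and would be misrouted identically, and a misplaced protein with a cytosolic degron could still disappear with auxin.

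That leaves normal growth, which is reassuring only if the parasite needs this transporter in culture, and you do not yet know that. Even if auxin proved lethal, a small, correctly delivered fraction might sustain growth while most of the stain sat elsewhere. Auxin-independent degradation through TIR1 is a lesser worry, since it should mainly dim the signal.

Misrouting thus survives every planned control. I think your location is more likely right than wrong, but an error would carry through into both the lipids and the pH gradient. With an uncharacterized transporter, you could easily blame the resulting inactive liposomes on having picked the wrong substrate.

I would make the degron line as planned, but hold the order. In parallel, tag the endogenous gene in a separate line with a single small epitope in a poorly conserved loop, away from predicted targeting signals, leaving the C terminus native. If both versions overlap the same marker, buy the lipids. If they disagree, treat the home membrane as unresolved and do not design liposomes around the degron image.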